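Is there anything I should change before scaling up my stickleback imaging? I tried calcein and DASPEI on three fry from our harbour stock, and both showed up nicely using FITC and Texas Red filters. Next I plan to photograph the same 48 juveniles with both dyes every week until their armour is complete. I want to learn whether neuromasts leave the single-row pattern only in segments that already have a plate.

A neuromast enters your dataset only when its cells take up enough dye to be seen. Every count therefore reflects both anatomy and staining. Your three fry were on their first exposure, whereas most of your planned images would come from restained fish, in which DASPEI has been described as unreliable. A plated segment could then appear to retain a single row simply because its additional neuromasts stayed dark.

I would put eight fish on weekly calcein alone, which works for about two months, to track plate growth. Use the other forty in batches of five. Give each batch 0.2% calcein for 10 minutes and wash twice. After one or two days, apply 0.025% DASPEI for 15 minutes, rinse and image. Do not reuse those fish.

Sort them by plate number, and cross-tabulate plated and unplated segments against absent, midline-only and off-midline neuromasts. Any calcified sliver counts as a plate.

The restaining problem is poorly documented, and not every lab sees it. To find out whether you do, keep some extra fish on your original schedule to the end, comparing them weekly with equally developed siblings new to DASPEI.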